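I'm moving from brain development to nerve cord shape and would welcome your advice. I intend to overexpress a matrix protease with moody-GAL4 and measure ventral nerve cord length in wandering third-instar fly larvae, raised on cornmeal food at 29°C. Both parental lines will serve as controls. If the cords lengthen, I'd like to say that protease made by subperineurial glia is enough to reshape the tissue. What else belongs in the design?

Add a census of the cells your driver marks in those cords. In the brain hemispheres of fed, day-old larvae, it labels most subperineurial glia but also approaching half of neuropil glia. That is a reason to look for extra labeling, though you cannot carry the proportions over to an older nerve cord.

Cross the driver to a nuclear reporter, use cornmeal food at 29°C, and stain about ten wandering-stage cords for Repo. Identify each glial nucleus from its location and appearance without consulting the reporter. Then work out how much of each subtype is labeled and how much of the labeled pool is subperineurial.

In young hemispheres, the leading interpretation is that GAL4 operates in both subtypes, with reporter inherited from the embryo or activity too slight to matter as the less likely alternatives. A census alone would not distinguish these in your cords either. If extra glia appear, you could try a second driver confirmed to leave them out.

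Use "subperineurial" if labeling stays within that layer. Otherwise, list every substantially marked population as a possible source of the protease.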